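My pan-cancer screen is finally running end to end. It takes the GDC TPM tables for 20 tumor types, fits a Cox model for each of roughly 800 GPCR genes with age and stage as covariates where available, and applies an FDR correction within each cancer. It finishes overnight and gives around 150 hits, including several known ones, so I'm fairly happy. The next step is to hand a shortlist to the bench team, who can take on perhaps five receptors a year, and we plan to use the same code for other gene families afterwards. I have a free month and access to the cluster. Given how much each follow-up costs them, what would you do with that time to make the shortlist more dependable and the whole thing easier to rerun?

I'd spend most of the month on independent replication and on checking which cells express each receptor. Many GPCRs mark immune, vascular or stromal cells, so a reproducible survival association can still send the bench team after the wrong cell type.

Use the first week to make reruns easy. Freeze the inputs, use TCGA Clinical Data Resource endpoints, and wrap the code in Snakemake or targets with a container and one job per cancer. Put the gene list, expression source and covariates in a config file, add checks for duplicate patients and expression scale, and keep your known hits as tests.

In week two, try to break the 150 hits. Flag those with very low expression (say, under 1 TPM in over 80% of tumors) or fewer than about 50 events. Refit with purity, subtype, and immune and stromal scores, then check proportional hazards and influential patients. Use the cluster for about 500 bootstraps to assess rank stability and 100 outcome permutations to check calibration. Also calculate FDR across all cancers together, since you're choosing from that whole pool.

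That same week, rerun the hits on Xena's legacy RSEM values (already logged). Many GPCRs sit around 1 TPM or less, where pipelines can rank patients differently enough to change a survival result. There's no firm cutoff, so check each hit's correlation between sources and compare hazard ratios per standard deviation, using identical patients and covariates. Keep GDC as primary, report both, and favor hits with similar direction and size, marking the rest processing-sensitive.

In week three, lock the models and test the best 30 or so in CPTAC, METABRIC, GEO or non-TCGA ICGC cohorts, first confirming that any array has a probe for the receptor. Expect the effects to shrink, and rank on the replication estimates and their intervals. Where no cohort exists, consistency in related cancers is a weaker fallback, and those hits should be marked untested.

Spend the last week with the bench team. Check cell type in single-cell data such as TISCH2, ligands and tool compounds in the Guide to Pharmacology, and suitable lines in DepMap. Don't reject a receptor for lacking a CRISPR growth effect, since those screens miss invasion and immune functions.

Hand over five candidates and five reserves, each with a page of evidence and a cheap experiment that could rule it out. RNAscope on a tissue microarray is a good first step, because GPCR antibodies are often unreliable.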